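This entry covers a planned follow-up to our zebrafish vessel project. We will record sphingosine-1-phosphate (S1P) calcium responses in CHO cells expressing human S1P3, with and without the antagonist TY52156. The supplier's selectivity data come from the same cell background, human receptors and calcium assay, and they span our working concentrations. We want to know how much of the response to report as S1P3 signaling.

Use TY52156 as the S1P3 antagonist it is sold as. Its label becomes unreliable in zebrafish embryos bathed in 100 µM drug, where it rescues the overexpression phenotype of S1pr1 and leaves that of S1pr3a. This assay uses human receptors in the system and concentration range where selectivity was measured, so the label is the right starting point.

1. Plate receptor-expressing and parental cells at equal density. The parental cells show how much response occurs without the introduced receptor.
2. Load all wells with calcium indicator for the same time, because uneven loading changes the apparent response.
3. Run an S1P dilution series and choose a concentration giving a strong but submaximal signal. Excess agonist can mask competitive inhibition.
4. Dilute TY52156 across the planned working range, keeping the solvent constant. Selectivity depends on concentration, so stay within the documented range.
5. Preincubate with antagonist or vehicle for the time given in the reference assay. This keeps exposure comparable to that behind the label.
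6. Record a baseline, add S1P and follow the signal through its peak. Include buffer additions, which reveal any signal caused by dispensing.
7. Subtract the baseline and buffer response, then calculate percent inhibition as 100 × (1 − response with drug ÷ response with vehicle). Use vehicle wells from the same plate to allow for differences between plates.
8. Repeat on separate days and plot inhibition against concentration. Look for a plateau, because incomplete blockade underestimates the receptor's contribution.

There is no need to clone a receptor panel or profile the compound again for this job. Report the inhibited component as S1P3 signaling, and give the concentrations and parental control alongside it.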